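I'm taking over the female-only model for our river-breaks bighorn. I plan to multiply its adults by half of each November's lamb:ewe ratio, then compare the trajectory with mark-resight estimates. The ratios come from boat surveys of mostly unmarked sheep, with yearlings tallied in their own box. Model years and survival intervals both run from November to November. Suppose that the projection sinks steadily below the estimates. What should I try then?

The standard suspicion would be that I've charged summer lamb deaths twice, but survival starts at the November count, so those deaths enter only through the ratio.

I'm less sure that one word means one thing throughout. The model defines its breeders by age, whereas the survey defines them by shape. A visual class tends to collect whatever resembles it, and an average taken over that enlarged class won't reproduce the total when I multiply it by the smaller, true one.

Looking up from a boat, people probably put a good many yearlings of both sexes down as ewes, and more in some years than others. Entries in the yearling box can't tell me how many went elsewhere. I'd be short of recruits every year, which would produce a widening gap. If I nudged survival upward to close it, I could spoil a sound estimate and conceal the fault.

I'd first look for yearling tallies too small to square with the previous lamb crop and its survival, though that would only be circumstantial evidence. Then I'd merge the ewe box with all the yearlings, and divide lambs by the sum to get R. Female lambs become 0.5 × R × (adult females + 2 × yearling females), assuming that we pass young rams and young ewes equally often. In the top row, each stage gets 0.5 × next November's R × its own survival, and I double the lamb column, since those animals will be the yearlings at that count. I'll annotate that cell to say that it stands in for omitted males, so that nobody deletes it on the grounds that lambs can't breed.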